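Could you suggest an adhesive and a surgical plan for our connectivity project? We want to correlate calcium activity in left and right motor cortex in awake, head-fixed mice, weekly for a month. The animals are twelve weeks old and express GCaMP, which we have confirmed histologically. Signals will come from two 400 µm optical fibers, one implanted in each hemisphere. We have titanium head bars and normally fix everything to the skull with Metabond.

Keep using Metabond. Adhesive clarity matters when you image through the coated skull. There, self-curing cements and cyanoacrylate can leave permanent blind patches, so UV-cured NOA61 under a coverslip, on chemically untreated bone, is preferable because you can remove defects before it hardens. Laboratories report mixed results with that approach, so pilot it if you ever move to transcranial imaging.

Your light, however, travels through implanted fibers whose tips sit in the brain. A bubble in the cement cannot hide any cortex. You need a strong bond, which your usual cement provides.

1. Measure each fiber's transmission before surgery, and reject chipped or weak ones.
2. Anesthetize the mouse and provide analgesia and warmth under your approved protocol.
3. Expose the skull, remove the periosteum, and clean and dry the bone.
4. Level the head and drill two small holes at mirrored coordinates, checking that both connectors will fit side by side.
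5. Control any bleeding, then lower the fibers slowly to equal depths.
6. Cover exposed tissue around each fiber with a little surgical silicone.
7. Mix Metabond in a chilled dish according to its instructions. Apply it around the ferrules and head bar, keeping the polished faces clean.
8. Let it harden fully before releasing the holders. Add an opaque outer coat to block room light.
9. Cap the ferrules, allow recovery, and habituate the mouse to head fixation.
10. At each session, clean the connections and use the same excitation power. Record an approximately isosbestic reference at 405–415 nm alongside the 470 nm signal.
11. Correct each side for bleaching and motion, then calculate the Pearson correlation between the traces. Inspect the reference channels, since shared artifacts can inflate it.
12. Confirm both tip positions histologically at the end.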